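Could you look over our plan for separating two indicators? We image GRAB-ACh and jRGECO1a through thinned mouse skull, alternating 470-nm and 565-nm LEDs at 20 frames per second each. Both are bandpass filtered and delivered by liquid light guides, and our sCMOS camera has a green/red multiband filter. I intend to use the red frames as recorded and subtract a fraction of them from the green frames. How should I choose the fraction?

Secure the red frames before choosing it. Your 565-nm LED is probably phosphor-converted, with an additional peak near 425 nm that a bandpass can miss. This excites GRAB-ACh, and your camera accepts that emission in every frame. How much it matters has to be measured on your rig.

First, inspect the full LED and filter curves and insert a 450-nm longpass before the yellow light guide. Compare a GRAB-ACh-only specimen with and without it. If the yellow-lit image darkens more than the filter's passband loss explains, keep the filter and repeat the affected sessions.

Second, image each purified protein and a buffer blank at several powers and exposures. For each ratio of LED energies, where energy is power times exposure, regress blank-subtracted off-peak fluorescence on on-peak fluorescence. The red protein's slope at your settings is your fraction, C.

Third, if the contamination is appreciable, use F470 − C × F565 before calculating ΔF/F. Try neighboring values, treating a negative zero-lag correlation dip as a sign of excess. Expect some real correlation to remain.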